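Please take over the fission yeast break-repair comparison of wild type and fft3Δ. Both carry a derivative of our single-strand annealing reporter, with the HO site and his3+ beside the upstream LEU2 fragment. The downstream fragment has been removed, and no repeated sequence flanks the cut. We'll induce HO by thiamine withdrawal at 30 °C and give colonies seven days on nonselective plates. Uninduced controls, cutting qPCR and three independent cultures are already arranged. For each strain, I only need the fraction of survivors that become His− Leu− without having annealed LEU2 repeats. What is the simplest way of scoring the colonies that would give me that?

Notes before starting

The parent reporter would need both histidine and leucine scoring, since annealing rebuilds LEU2. What can this derivative actually produce? It has only the upstream fragment, so it starts Leu−, and with no flanking repeat there is nothing for that fragment to anneal to. End joining, deletion or telomere addition may lose his3+, but none supplies the missing LEU2 sequence.

Could leucine prototrophy come from elsewhere? The fission yeast counterpart is leu1, which is too diverged from budding yeast LEU2 to be a useful repair partner. Reversion of the host mutation should be far too rare to move a colony fraction. A leucine plate or junction PCR would just confirm what the construction already dictates.

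Deleting fft3 affects chromatin boundaries as well as resection, so I wonder about a silenced his3+ passing for a lost one. That would matter if I were claiming deletions, but the requested category is a growth phenotype without annealing, and such a colony would still belong in it. The uninduced controls will show whether either strain becomes His− without a deliberate break.

Thiamine withdrawal induces HO slowly and means growth in minimal medium, where His− cells need supplements, but nonselective conditions provide those. Unequal cutting could change the share of untouched survivors, and the qPCR already covers that. Seven days gives slow survivors time to appear, although it also allows mixed colonies if repair happens after the first division. Those will still contain His+ cells and grow without histidine, and a leucine test would tell me nothing more about them.

I'll replica-plate the survivors onto medium lacking histidine but containing leucine, and divide the number that fail to grow by the total colonies for each culture. I'm confident that this single score gives the requested fraction in both strains, because essentially every His− survivor is already Leu− and cannot have annealed repeats.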